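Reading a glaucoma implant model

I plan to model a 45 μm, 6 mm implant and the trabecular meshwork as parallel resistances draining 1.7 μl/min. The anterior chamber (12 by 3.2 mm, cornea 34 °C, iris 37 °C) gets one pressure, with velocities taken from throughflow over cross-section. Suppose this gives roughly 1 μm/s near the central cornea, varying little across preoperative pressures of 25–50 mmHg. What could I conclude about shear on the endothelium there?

Let's see where 1 μm/s comes from. We divide 1.7 μl/min by a cross-section of a few tens of square millimetres. Since we fixed the inflow, the answer can hardly vary with preoperative pressure, so that insensitivity is built in. The corresponding wall shear is roughly 10⁻⁶ Pa.

Dividing flow by area works for pipes, where the fluid has uniform density and all motion comes from throughflow. Our implant fits that description, with a resistance of roughly 5 mmHg per μl/min. One chamber pressure is also fine for calculating drainage, because internal differences are tiny beside the outlet pressure drop.

But our chamber holds a watery fluid between a warm iris and a cooler cornea. In an upright eye, aqueous rises along the iris and sinks along the cornea. This loop carries no net flow, so our method can't see it. For a slot between vertical walls, peak speed is about 0.008 gβΔTh²/ν. With an expansion coefficient of 3 × 10⁻⁴ per kelvin, a 3 K difference, a 3.2 mm gap and a kinematic viscosity of 7 × 10⁻⁷ m²/s, we get roughly 1 mm/s. The real dome shape will slow this, perhaps to a few tenths of that. For convection to fall to 1 μm/s, the temperature difference would have to be around a hundredth of a degree or less.

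So we can't infer central endothelial shear from this model, which probably underestimates it a hundredfold to a thousandfold. We should expect very roughly 10⁻³ Pa, set mainly by temperature and posture, with eye movements adding transients. That is still small and probably nearly independent of the implant, but our calculation hasn't shown it. We can keep the resistance network for pressure and flow split, then use those flows in a three-dimensional model with buoyancy, calculating shear from the wall velocity gradient.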